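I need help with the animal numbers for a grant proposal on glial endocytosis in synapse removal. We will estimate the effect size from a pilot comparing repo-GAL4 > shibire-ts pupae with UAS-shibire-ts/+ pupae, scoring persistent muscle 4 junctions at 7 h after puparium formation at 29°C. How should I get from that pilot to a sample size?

Add repo-GAL4 × background strain to the pilot before calculating anything. Those offspring keep at least half their junctions under your conditions, despite having no shibire, while UAS-only animals are nearly normal. Your planned contrast could therefore consist mostly of driver baseline, and a study sized on it would be too small for the real effect.

Run the three crosses together and score them blind. Subtract the mean driver-only fraction of persistent junctions from the shibire mean. Report both controls, and size the study on that difference and the variation between animals.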